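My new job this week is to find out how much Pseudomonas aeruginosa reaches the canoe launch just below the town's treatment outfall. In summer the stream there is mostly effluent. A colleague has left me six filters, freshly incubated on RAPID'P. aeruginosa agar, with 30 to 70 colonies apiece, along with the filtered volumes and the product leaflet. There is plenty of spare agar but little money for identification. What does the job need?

Most true P. aeruginosa colonies from effluent look brown-tinged on this medium, whereas plain blue or green ones usually belong to something else. So my candidates are all three colours, mixtures included. Filters also support organisms that cannot grow on the agar itself, so I'll transfer every candidate straight onto spare plates, eight to a plate, for 21 ± 3 hours at 41.5 °C. Only regrowth in those colours counts. I expect to shed roughly a quarter, hardly any of them genuine. Stream water may differ, so I'll spend my identification money on some survivors and on failures saved on non-selective agar.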